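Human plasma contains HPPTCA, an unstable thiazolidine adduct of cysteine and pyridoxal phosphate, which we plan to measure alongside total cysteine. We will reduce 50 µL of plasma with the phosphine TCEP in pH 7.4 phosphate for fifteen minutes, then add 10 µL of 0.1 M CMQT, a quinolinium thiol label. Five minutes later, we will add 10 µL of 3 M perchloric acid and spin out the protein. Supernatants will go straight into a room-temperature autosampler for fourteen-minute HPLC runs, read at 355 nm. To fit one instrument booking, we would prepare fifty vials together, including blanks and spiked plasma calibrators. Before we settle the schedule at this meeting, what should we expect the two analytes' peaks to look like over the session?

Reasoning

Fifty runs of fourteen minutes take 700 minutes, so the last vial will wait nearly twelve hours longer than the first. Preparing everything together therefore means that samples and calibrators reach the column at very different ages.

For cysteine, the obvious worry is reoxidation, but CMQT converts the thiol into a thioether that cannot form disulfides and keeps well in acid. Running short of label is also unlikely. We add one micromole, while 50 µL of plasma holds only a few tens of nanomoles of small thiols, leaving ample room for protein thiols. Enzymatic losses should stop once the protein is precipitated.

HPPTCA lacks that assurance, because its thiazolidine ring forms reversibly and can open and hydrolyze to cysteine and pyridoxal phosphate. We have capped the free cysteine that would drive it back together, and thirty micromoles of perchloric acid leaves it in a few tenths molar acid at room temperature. Much of our label is still in that vial too. Since a sulfur held in a ring may escape the five-minute labeling step, is the reaction actually finished when we load the autosampler? Acid ordinarily suppresses thiol labeling, so chemistry on paper would make a loss at least as plausible as a gain.

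What settles it is an empirical feature of the method that these conditions would not let us predict. Leftover CMQT slowly labels HPPTCA in the acid, presumably after ring opening, and gives a separate derivative that is stable for at least 48 hours. Reaching full signal takes about five hours at room temperature.

We should expect HPPTCA peaks to climb from almost nothing and then level off, while cysteine barely moves. Prepare samples and calibrators in one batch, leave them unchilled for five hours after adding acid, then centrifuge and queue them. I am reasonably confident of this pattern, but the timing is thinly established, so confirm it beforehand with hourly injections of one pooled preparation.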